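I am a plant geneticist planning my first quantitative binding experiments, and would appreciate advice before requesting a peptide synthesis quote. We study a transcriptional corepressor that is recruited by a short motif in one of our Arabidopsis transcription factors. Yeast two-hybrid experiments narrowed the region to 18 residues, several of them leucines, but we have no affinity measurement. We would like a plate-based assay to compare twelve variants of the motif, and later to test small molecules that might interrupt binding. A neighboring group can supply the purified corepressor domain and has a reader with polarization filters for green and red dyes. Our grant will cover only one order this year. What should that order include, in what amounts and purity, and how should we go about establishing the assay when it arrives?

I would use competition fluorescence polarization, so the variants need no labels. Your motif may bind weakly or become insoluble when labeled, so look for a tighter, soluble partner of the same site, judging by shared key residues or interface mutations. Order:

- That partner's peptide with fluorescein, keeping boundaries known to bind, plus your wild type with sulfo-Cy5 as a backup, 1 to 2 mg each at 95% purity. Red reduces compound interference. If no partner qualifies, put the dyes at opposite ends of two wild-type tracers.
- Unlabeled wild type, 10 mg at 95%.
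- Twelve variants and a leucine-to-alanine negative control, 3 mg each at 90 to 95%.

Request hydrophilic dye spacers, since leucine-rich peptides can aggregate, plus matching end caps on unlabeled peptides, aliquots and net peptide content.

First check that 10 nM tracer alone gives low, steady polarization in buffer with 0.01% Tween-20. Titrate protein toward 50 µM, then choose a concentration giving about half-maximal binding. Confirm that wild type displaces the tracer and the control does not, then titrate variants at constant DMSO. Confirm compound hits against your own factor by pull-down.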